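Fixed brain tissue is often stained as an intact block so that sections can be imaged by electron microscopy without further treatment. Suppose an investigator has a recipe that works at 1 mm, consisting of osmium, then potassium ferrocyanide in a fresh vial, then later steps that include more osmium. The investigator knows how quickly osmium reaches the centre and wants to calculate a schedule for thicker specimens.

The ferrocyanide is applied in its own bath, with no osmium supplied alongside it. During the first step, metal diffuses inward, and time grows roughly as t₂ = t₁(x₂/x₁)² for depth x. During the second, metal can leave, beginning where the solution first touches tissue.

Thickening the block delays treatment of the core but does nothing to protect the surface. Hence the original time can leave a gradient, while a greatly extended one can deplete the rim and even disintegrate it. A penetration formula cannot balance those outcomes. Neither can a universal cutoff, because labs differ, for unknown reasons, on what is safe. At 2 mm, 17–22 hours at room temperature followed by additional osmium can work well.

The whole sequence must therefore be validated together. Follow an established protocol completely if one suits the specimen. Otherwise, verify full osmium penetration and vary only the time in buffered 2.5% ferrocyanide, perhaps from 90 minutes to 24 hours. Compare periphery and centre by electron microscopy, since metal density alone does not establish membrane contrast, and keep the briefest adequate exposure.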